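Fluorescent markers in nematodes are meant simply to make cells easy to find. In mutants that form adult skin ridges too early, however, certain markers nearly abolish the defect, possibly because their many DNA copies soak up a regulatory factor. Normal worms, having no defect to lose, give no warning.

Yeast researchers face the reverse problem with EdU, a tag for newly copied DNA. A dose that suits normal cells can severely hinder copying in those missing the DNA-packaging factor CAF-1, and nobody knows why. What the cases share is that labelling is itself a treatment.

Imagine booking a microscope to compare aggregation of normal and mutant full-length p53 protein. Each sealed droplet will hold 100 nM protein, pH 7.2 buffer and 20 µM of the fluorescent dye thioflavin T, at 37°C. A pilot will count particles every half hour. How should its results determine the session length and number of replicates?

Those decisions will rest on a process that runs in constant contact with its label. If the label changes the process, replication only measures the changed version more precisely. The dye stands where the worm marker and EdU stood, and aggregation replaces ridge formation or DNA copying. For p53, the effect is suppression, even at 10 µM. The pilot would understate aggregation and give a misleading basis for the booking.

Unlike those labels, this one need not be replaced. Use the least that permits detection, starting at 1 µM, which shows individual aggregates without significantly affecting assembly. Run that pilot for up to 72 hours, allowing roughly eight before expecting the variants to separate. Then choose the duration from those curves and the replicate number from their scatter.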